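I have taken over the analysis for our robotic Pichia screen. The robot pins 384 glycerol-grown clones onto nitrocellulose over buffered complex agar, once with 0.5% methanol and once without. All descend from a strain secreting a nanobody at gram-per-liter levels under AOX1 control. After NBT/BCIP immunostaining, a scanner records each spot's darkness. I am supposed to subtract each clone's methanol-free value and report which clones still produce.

That subtraction could score my best producers as zero. Strong secretors can stain fully without methanol, probably because slight derepression loads the membrane enough to saturate the color reaction. A scanner cannot recover a difference the stain has lost. I will have empty-vector spots pinned on every array and use those as background. Showing a dose response would take a weak secretor at about 0.05–0.2% methanol. Since this behavior is sparsely documented, I will first check the parent strain on a methanol-free plate kept in a separate incubator.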